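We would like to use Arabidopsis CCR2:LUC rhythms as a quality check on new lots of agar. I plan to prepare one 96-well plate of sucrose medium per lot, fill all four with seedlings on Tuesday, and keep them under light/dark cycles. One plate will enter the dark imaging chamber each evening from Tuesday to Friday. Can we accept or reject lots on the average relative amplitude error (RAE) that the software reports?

That schedule could condemn good agar. Extra light/dark cycles in the wells can progressively weaken rhythms in darkness and delay peaks about an hour per cycle, penalizing Friday's lot most. Stagger sowing, entrain on growth plates, and load each plate with six-day-old seedlings just before its starting dusk. Report the percentage of failed fits, and score lots by (sum of fitted RAEs + failures) / total seedlings, since omitting failures conceals weak rhythms. Higher is worse. Evidence is limited, so check one lot after zero to three cycles, matching age at recording.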